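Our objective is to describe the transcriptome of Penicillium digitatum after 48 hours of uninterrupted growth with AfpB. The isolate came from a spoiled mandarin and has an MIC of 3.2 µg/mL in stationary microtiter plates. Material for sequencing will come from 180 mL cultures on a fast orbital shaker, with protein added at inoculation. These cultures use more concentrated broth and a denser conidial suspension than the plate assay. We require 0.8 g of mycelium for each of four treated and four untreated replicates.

The treatment concentration will be fixed by a flask titration extending well below MIC/100. A conventional choice such as MIC/10 or MIC/40 risks leaving no sample. AfpB present from inoculation in strongly shaken culture can abolish growth near MIC/60 and reduce biomass by roughly 95% near MIC/130, even with more nutrients and conidia. These values rest on few doses and the cause is unresolved, so they will guide only the search range.

1. **Exposure will begin at inoculation.** Briefly treating established mycelium would secure the biomass, but it would measure an acute response, in which some genes move in the opposite direction.
2. **The pilot will match the main run.** Vessel, volume, shaker speed, broth, inoculum and harvest time will be identical, since any of them might affect potency.
3. **The series will span MIC/16 to about MIC/1,000.** We will test 200, 100, 50, 25, 12.5, 6.25 and 3.125 ng/mL alongside untreated cultures, and extend either end until partial growth is bracketed.
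4. **Harvested mass will determine the dose.** Candidate doses will be repeated with fresh conidia, and we will select one that gives reproducible inhibition and enough tissue. Adjacent doses may separate a small harvest from none. Absent growth will prompt further dilution, because additional flasks cannot compensate for it.
5. **Measured yield will determine the scale.** Flasks per replicate will equal 0.8 g divided by the treated yield per flask, rounded up. A yield of 0.06 g, for example, would require fourteen flasks, pooled as one replicate.
6. **Inhibition will be verified before sequencing.** We will compare the main run's treated-to-control biomass ratio with the pilot value and investigate any marked departure.
7. **Expression will be interpreted alongside growth.** Differentially expressed genes will be called at a 5% false discovery rate and reported with the biomass ratio. If treated cultures are severely stunted, we will state that some differences may reflect an earlier developmental stage.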